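Procedures that free or separate things also tend to remove whatever is exposed or lightly attached, which then looks as though it was never there. I've read two examples today.

Macrophages lifted from a dish by long, warm digestion with Accutase stain less for the surface marker CD11b, probably because the enzymes clip it. The cells seem to make less than they do, unless compared with an enzyme-free harvest.

Ribosomes split with EDTA lose magnesium, their RNA slackens, and the protein RPS10 drops out. Anyone inspecting only the subunit fractions could miss a real component altogether.

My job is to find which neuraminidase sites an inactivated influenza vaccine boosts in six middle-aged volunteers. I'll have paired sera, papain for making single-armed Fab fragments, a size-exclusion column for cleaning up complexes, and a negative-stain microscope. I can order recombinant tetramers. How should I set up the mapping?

My complexes must also survive processing, and a column gives loose partners time to leave. Fabs recalled from earlier infections could be my RPS10, giving me too short a list of sites. Unlike CD11b, they wouldn't be damaged, so a better binding partner might reveal them.

With hemagglutinin, a boosted site can be invisible on the vaccine strain yet visible on an older one, probably through such dissociation. For neuraminidase, that's only my suspicion. I'll order the vaccine tetramer and two that these volunteers probably met when young, then map pre- and post-vaccination Fabs on each separately, with equal delays before staining. A site gained only on an older tetramer would support the suspicion, and I'd check it by competition assays on the paired sera.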